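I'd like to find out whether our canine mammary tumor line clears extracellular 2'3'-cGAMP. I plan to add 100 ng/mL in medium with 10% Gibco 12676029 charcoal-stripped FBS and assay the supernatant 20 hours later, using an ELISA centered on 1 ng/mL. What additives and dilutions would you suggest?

Don't assume the serum will destroy your cGAMP. In this product, that dose lasts overnight on MC38 cells lacking the degrading enzyme ENPP1, while cells with active ENPP1 consume it. Your line and lot need testing. Incubate the dose for 20 hours at 37 °C in replicate cell-free, inhibitor-free wells, with and without serum. If both stay within replicate scatter of time zero, use the lot and omit protective inhibitor, which could hide clearance. Try cell-free samples at 1:100, and run the canine samples at both 1:100 and smaller dilutions.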